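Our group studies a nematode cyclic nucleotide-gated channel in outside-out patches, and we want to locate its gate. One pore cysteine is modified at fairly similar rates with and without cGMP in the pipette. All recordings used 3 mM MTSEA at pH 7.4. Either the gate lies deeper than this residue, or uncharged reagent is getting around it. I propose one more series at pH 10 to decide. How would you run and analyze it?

Every rate you have comes from 3 mM MTSEA, which may be enough to bring modification near its maximum speed. Similar rates could then reflect a slow rearrangement that presents the cysteine, and say little about entry. Changing pH alone will not resolve this. Near saturation, tenfold less active reagent may only halve the rate, while a more reactive thiol need not raise it.

Start by crossing two total concentrations, 3 and 0.1 mM, with both pH values. The comparison within each pH is what reveals saturation. Follow each reaction for four to five time constants of cumulative exposure, extending it until a plateau appears. Alternate treated and untreated sweeps to track rundown, assess inhibition after washing out reversible block, and supply intracellular cysteine to trap reagent that permeates the membrane.

Next, measure pH after adding reagent. Multiply total concentration by 1/(1 + 10^(pH − pKa)), using a pKa near 8.5, to obtain the charged concentration, and subtract that from the total for the neutral one. Your pH 10 solution cuts the charged form about thirtyfold, but only tenfold if it drifts to 9.5.

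Keeping gating states separate, graph the time constant against 1/C for each candidate species. Fit τ = τmin + τmin × K/C with an unconstrained intercept. That intercept is the limiting time constant, and slope over intercept gives K, the concentration for half-maximal rate, which need not be a binding constant. The better candidate puts all conditions on one ascending line and ranks them correctly. Inspect the ranking because one very dilute point can flatter a fit. If both candidates fail, look into hydrolysis, cysteine ionization and effects of pH on gating.

Finally, return to the gate. Reduce the dose until rates with and without cGMP both respond, verify that their ratio is stable, and compare it with the change in open probability.

The evidence for this ceiling is slim, comes from another channel and does not prove a mechanism. If your intercept is essentially zero, ordinary second-order analysis is appropriate.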